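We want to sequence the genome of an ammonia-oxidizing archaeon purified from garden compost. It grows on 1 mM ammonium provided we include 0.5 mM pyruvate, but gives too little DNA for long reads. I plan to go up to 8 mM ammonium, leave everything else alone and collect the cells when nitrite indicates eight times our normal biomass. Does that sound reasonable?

Raise pyruvate to at least 4 mM as well, keeping one mole for every two of ammonium. It is consumed while scavenging peroxide, so more oxidation requires more of it. With only 0.5 mM, growth could end early while nitrite still reaches your target, leaving far less DNA than you expect. Measure cells or extracted DNA late in the run, and choose the harvest volume from that. The ratio is only a rule of thumb from *Nitrososphaera viennensis*, so confirm that your isolate's numbers keep pace with nitrite.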